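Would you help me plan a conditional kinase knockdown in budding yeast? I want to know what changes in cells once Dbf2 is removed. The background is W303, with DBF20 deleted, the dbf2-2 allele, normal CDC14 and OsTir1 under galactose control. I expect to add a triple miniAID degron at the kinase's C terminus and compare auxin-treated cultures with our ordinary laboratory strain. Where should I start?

Start by bringing in CDC14-TAB6-1, which frees the phosphatase Cdc14 more readily from the nucleolus. Otherwise, in your W303 dbf20Δ background, tagging dbf2-2 kills the cells before any auxin is added, primarily for want of released Cdc14. A single repeat is no safer.

Then add the triple tag. You will get efficient growth that galactose plus auxin shuts down. Verify protein loss by western blot before choosing when to sample. Since Cdc14 is now deregulated, include CDC14-TAB6-1 in all controls, and replace your ordinary comparison strain with the untagged parent.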